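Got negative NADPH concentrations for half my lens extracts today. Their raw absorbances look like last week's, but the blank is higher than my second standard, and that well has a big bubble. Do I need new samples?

No, your samples are probably fine. The bubble most likely inflated the blank, and subtracting it pushed your lower readings below zero.

- If you have other blank wells, exclude the bad one and recalculate.
- If it was your only blank, fit the raw standard absorbances without it, leave the intercept free, and read the raw sample values off that line. The slope and intercept should resemble last week's.
- For a stable endpoint assay, you can also pop the bubble with a needle and reread. A cycling assay will have moved on, so use the original readings.

Report anything under the lowest standard as below quantification, and note the excluded well. Rerun only if the standards also look wrong, and use triplicate blanks next time.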